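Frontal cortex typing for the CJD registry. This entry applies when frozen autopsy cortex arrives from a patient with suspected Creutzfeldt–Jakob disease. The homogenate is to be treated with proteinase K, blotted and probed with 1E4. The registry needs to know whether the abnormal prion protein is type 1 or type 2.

1. Digest above 25 µg/ml, normally 50 µg/ml for one hour at 37 °C. Never type from 5–10 µg/ml, where underdigestion can make type 1 look smaller with 1E4. Both it and protease-sensitive abnormal protein can then mimic type 2 at about 19 kDa.
2. Validate the run with equally loaded and exposed controls: type 1 at 21 kDa, type 2 at 19 kDa and non-CJD blank.
3. Report the strongest unglycosylated band, which reflects the type at this dose.
4. Refer bandless samples for thermolysin histoblotting, because strong digestion can erase the signal from diseased brain.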